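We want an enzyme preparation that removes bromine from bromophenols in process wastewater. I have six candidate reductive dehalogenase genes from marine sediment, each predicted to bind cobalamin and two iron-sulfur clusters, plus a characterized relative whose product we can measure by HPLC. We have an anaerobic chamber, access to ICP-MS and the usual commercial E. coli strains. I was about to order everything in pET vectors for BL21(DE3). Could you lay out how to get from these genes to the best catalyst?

Order the genes under a trc promoter and start in DH5α. T7 expression in BL21(DE3) can yield so little working enzyme that a good catalyst looks inactive. Changing the host alone can improve activity severalfold.

1. Begin with the characterized relative. Cotransform it with high-copy pRSFDuet carrying the B12 uptake genes btuCEDFB. DH5α lacks T7 polymerase, but this nominally T7-driven helper can still improve loading, possibly through background transcription. Without it, expect useful activity at about half the level.
2. Prepare BL21(DE3) with the same two plasmids, and DH5α with empty pRSFDuet replacing the helper. These controls matter because the host preference rests on one enzyme and the helper's mechanism is unconfirmed.
3. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6.
4. At OD600 0.8–1.0, chill, purge with nitrogen, and add iron and cysteine. Induce with 1 mM IPTG overnight at 15 °C. Exclude oxygen from then on.
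5. Assay lysates with titanium(III) citrate and methyl viologen, including a control lysate without dehalogenase. Choose the system giving the most product per amount of cells, since protein yield also counts inactive enzyme.
6. Only now screen the six candidates against your bromophenols.
7. Purify the enzymes and measure their cofactors. Full loading is one cobalt, eight irons and eight acid-labile sulfides per molecule. Sulfide needs a separate chemical assay.
8. Calculate occupancy as moles of cobalt divided by moles of enzyme. Divide specific activity by occupancy to estimate the activity of cobalamin-loaded enzyme. If that figure holds steady across preparations of one enzyme, loading probably explains their differences.

Check every candidate, because the same system can fill most sites in one protein and few in another. If you can borrow a strain engineered for iron-sulfur assembly, try it first, as it may do considerably better.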